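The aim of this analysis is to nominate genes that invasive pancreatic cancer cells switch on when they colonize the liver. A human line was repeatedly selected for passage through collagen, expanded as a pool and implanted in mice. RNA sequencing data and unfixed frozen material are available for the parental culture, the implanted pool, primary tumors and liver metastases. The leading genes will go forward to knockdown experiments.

Lesion ancestry will be established before any genes are ranked. A durably invasive pool can retain many parental-like cells. If these take over in mice, differences between lineages will look like genes switched on in the liver.

We will first seek a distinguishing DNA-content peak in the cultures and profile copy number in each sorted peak. Expression will not serve as the marker, since it responds to the environment.

For the implanted pool and every lesion, we will calculate the selected share as selected-population nuclei divided by all human tumor nuclei, excluding doublets and mouse stroma. Each lesion's share will be reported against the pool's. A population-specific copy-number change will help separate replacement from chromosome loss.

Lesions dominated by selected cells will be compared with that same population sorted from the pool. Mixed lesions will require sorting and resequencing. Parental-like lesions will be reported separately and will not contribute candidates.

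If no marker is found, or no lesion retains selected cells, we will not describe any gene list as the response of invasive cells.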